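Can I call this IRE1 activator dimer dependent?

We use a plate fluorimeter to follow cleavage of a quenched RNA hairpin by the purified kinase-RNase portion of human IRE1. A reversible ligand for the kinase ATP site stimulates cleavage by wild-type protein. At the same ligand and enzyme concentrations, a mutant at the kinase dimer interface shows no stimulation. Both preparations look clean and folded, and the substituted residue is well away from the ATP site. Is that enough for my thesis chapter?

Best answer: You still need to show that the ligand occupies the mutant. A dimer interface and a nucleotide pocket can communicate through conformation, so distance and good folding offer no guarantee. An empty pocket would give you the same silent trace. BRAF interface mutants can lose severalfold in affinity for certain ligands, but you must establish whether your IRE1 mutant does.

Find a fluorescent ATP-site tracer, determine its Kd for each preparation, and compete it off with your activator. Ki equals IC50 / (1 + [tracer]/Kd), provided protein is dilute enough to avoid depletion. Repeat this for any other ligand you use.

Then titrate the activator in both the cleavage assay and a dimerization assay at matching protein concentrations, going higher if mutant binding is weaker. Compare absolute rates and the mutant's fold shifts in Ki and both EC50s.

If affinity is unchanged, or both proteins are demonstrably saturated, losing dimers and stimulation together supports your claim. Otherwise, try another interface substitution, and tell your examiners the question is open if none qualifies.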